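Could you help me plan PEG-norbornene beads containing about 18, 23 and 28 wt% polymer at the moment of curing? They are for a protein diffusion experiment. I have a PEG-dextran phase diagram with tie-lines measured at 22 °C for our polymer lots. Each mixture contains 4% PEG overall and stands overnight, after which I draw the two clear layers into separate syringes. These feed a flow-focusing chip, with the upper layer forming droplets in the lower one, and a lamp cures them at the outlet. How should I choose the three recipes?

A tie-line gives the compositions of two phases at equilibrium, so its endpoints apply when the liquids being cured have reached that state. They can mislead when a whole mixture is vortexed and cured at once. Mixing then appears to partly homogenize the phases, and pellet polymer content follows overall PEG instead.

Your layers equilibrate overnight and meet again in gentle flow. The droplets should therefore retain the upper layer's composition, and you can design by endpoints as usual.

1. Select tie-lines whose PEG-rich ends lie at 18, 23 and 28 wt%.

2. Find where each crosses 4% overall PEG, and read off the dextran required. Confirm that each point lies well inside the two-phase region.

3. Estimate the yield with the lever rule. The upper layer's mass fraction is (P − Pb)/(Pt − Pb), where P, Pt and Pb are the overall, upper and lower PEG concentrations. Scale up until you can fill a syringe.

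4. Include cross-linker and initiator during equilibration if they are stable overnight in the dark. Otherwise, add them later from concentrated stocks to minimize dilution. Hold everything at 22 °C.

5. Collect each layer without disturbing the interface, and pair it only with its partner from the same tube. Mismatched layers can exchange water and change the droplet concentration.

6. Adjust the flow rates to obtain similar diameters, and use a light dose sufficient to cure all three formulations.

7. Verify the composition of each uncured upper layer, for example by combining total dry solids with polarimetry for dextran and allowing for salts and additives.

Report the endpoints as concentrations at curing. Beads may swell during washing, so measure their diameters before and after. Assuming little polymer washes out, divide by the volume swelling factor to estimate the concentration in your diffusion experiment.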